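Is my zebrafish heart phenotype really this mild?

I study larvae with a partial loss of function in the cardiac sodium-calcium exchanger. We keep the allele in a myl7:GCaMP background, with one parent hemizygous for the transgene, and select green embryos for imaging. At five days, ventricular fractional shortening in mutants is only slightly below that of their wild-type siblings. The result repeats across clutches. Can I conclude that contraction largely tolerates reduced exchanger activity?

First film the nonfluorescent siblings you have been discarding. GCaMP has been binding Ca²⁺ in the green hearts throughout development. That could relieve calcium overload in mutants and mildly impair normal hearts, bringing them closer together in every clutch.

Measure shortening by brightfield in mutants and wild types, each with and without the transgene. Match age, temperature and anaesthesia, record heart rate, and confirm genotypes afterwards.

Calculate R = mean mutant shortening / mean wild-type shortening separately for green and nongreen larvae. The deficit to report is 1 − R(nongreen). A ratio R(green) / R(nongreen) above one suggests that the transgene hides some of it. Get the confidence interval from the genotype-by-transgene interaction on log shortening, accounting for clutch, and inspect all four means to separate rescue from wild-type impairment. If mutants benefit, their calcium traces also describe partly treated hearts.

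Support for this effect comes from a single human phospholamban background, so your fish may differ. If your interval excludes meaningful distortion, carry on with green larvae alone.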